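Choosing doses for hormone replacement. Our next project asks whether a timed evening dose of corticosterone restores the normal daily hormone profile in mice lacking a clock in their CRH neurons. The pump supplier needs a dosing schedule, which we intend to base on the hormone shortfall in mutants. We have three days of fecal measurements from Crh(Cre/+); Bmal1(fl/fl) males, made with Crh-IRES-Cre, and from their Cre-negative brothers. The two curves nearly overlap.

1. Postpone the schedule. One Cre copy leaves BMAL1 in paraventricular CRH neurons, so these mice probably have no shortfall to replace.
2. Intercross the existing Crh(Cre/+); Bmal1(fl/fl) stock to obtain Crh(Cre/Cre) knockouts, about a quarter of pups. Genotype both Crh alleles to establish copy number.
3. Breed Crh(Cre/Cre); Bmal1(+/+) controls, which reveal any hormone change caused by the knock-in itself. Do not proceed with homozygotes if these are abnormal.
4. Co-stain CRH and BMAL1 at both Cre doses. The evidence is thin and reports differ between labs, so confirm that your knockouts lose the protein.
5. After a week of habituation and a day of darkness, collect four-hour fecal samples for three days in darkness, because light can mask the defect.
6. Estimate the shortfall from each verified knockout's profile against controls, since group means blur scattered peaks. Expect lower, irregularly timed peaks with normal troughs, and use those profiles to plan a dosing pilot.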